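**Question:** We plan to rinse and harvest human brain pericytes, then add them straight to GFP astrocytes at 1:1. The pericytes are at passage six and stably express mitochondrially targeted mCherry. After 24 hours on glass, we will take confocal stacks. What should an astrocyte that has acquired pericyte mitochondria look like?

**Best answer:** You are inferring origin from colour, which misleads whenever a label has its own way of getting about. A tracer injected into the cerebellum, for instance, can reach nearby neurons, probably along a fibre tract, and add their connections to the map.

In co-culture, that requires label that can slip out of one cell and into another. Freshly stained MitoTracker donors supply it, releasing dye that colours the recipients' own mitochondria, so they need about a day in dye-free medium first. Your label, however, is a protein imported into the organelle, and cannot diffuse across membranes.

Harvest and mix on the same day, as planned. Expect any acquired mitochondria to appear as discrete red bodies within the green cell volume, and score them as usual.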